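A microbiologist would naturally assume that whatever antibacterial power honey loses to catalase belonged to peroxide. Destroying peroxide is, after all, that enzyme's job. Yet catalase can also soften the effect of methylglyoxal, another antibacterial in honey, possibly by binding it. Peroxide's share comes out too large.

A cell biologist makes the same bet with C16, an inhibitor of the kinase PKR. Stress granules, little assemblies of RNA and protein, fail to form, so surely they needed PKR. But C16 also sends nuclear proteins into the cytoplasm, where they possibly stop RNA from clustering.

Both people have named an effect after one target of a reagent that does more than one thing.

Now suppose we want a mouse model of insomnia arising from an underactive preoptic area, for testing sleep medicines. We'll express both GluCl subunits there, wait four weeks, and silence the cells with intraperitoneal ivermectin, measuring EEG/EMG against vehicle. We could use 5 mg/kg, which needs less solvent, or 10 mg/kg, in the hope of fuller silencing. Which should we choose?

Notice that we are about to name an effect after a target too. Ivermectin is our catalase or C16, and preoptic silencing is the explanation we have ready. Is there anything corresponding to methylglyoxal? There is. Give 10 mg/kg to mice with no working channel and they spend more time awake, with less NREM and REM sleep. The higher dose could yield a wonderfully reproducible insomnia, and we might be screening medicines against a side effect of ivermectin.

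So choose 5 mg/kg, which can silence neurons without detectably changing control sleep. Don't halve it again for comfort, because at 2.5 even mice with both subunits sleep as usual. This narrow window rests on limited work in dopamine neurons, so verify it. Record β-only mice for a baseline day and at least 48 hours after dosing, and confirm preoptic silencing in two-subunit mice on day two. Accept the model only if ivermectin, relative to vehicle, costs those mice more sleep than it costs the β-only controls.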